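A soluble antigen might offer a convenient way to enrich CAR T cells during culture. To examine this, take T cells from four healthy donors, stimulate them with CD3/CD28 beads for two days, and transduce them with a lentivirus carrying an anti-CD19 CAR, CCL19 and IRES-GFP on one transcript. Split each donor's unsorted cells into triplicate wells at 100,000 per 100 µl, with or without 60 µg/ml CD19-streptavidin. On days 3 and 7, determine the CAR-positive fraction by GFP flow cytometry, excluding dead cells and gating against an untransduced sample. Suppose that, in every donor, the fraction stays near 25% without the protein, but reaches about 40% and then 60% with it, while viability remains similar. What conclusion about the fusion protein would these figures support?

GFP is translated separately from the CAR, so we should consider whether it is a fair stand-in. Both come from one transcript, and although IRES-driven GFP may miss weak expressers, each donor's treated and untreated wells start from the same transduced pool. Activation could brighten a few borderline cells, but that is a poor explanation for a progressive climb from 25% to 60%. GFP also suits this experiment, since the added antigen could mask or internalise the receptor and distort surface staining.

The ratio of positive to negative cells rises from 1:3 to 3:2, about 4.5-fold. That requires only around two extra doublings in a week, which is reasonable for T cells whose CARs are cross-linked by a multimeric antigen. Similar viability argues against extensive killing of the negative cells, although cell counts would be needed to state the absolute yield.

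The figures support the conclusion that CD19-streptavidin enriches CAR-transduced T cells in culture, by about 2.4-fold at day 7 in all four donors, most likely through preferential expansion.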